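A clock researcher would naturally assume that slow nuclear entry of clock proteins reflects biological timekeeping. In some cultured fly cells, however, part of the lag probably comes from a shortage of the transport factor importin α1. The host's limitation gets attributed to what was put into it.

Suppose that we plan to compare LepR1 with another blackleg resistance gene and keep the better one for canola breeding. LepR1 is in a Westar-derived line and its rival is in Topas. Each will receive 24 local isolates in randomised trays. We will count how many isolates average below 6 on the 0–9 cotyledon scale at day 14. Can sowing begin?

Each gene, like the clock proteins, can perform only as well as its host allows. The Westar-derived background weakens LepR1 so that some avirulent isolates score 7 or 8, and we could reject the better gene. The mechanism is unknown, so there is no missing factor to add back. Change the host before sowing.

1. Obtain both genes as homozygous Topas lines.
2. Calibrate each with a virulent isolate and several avirulent ones, since one can pass even on a weak line.
3. Score at 10 and 14 days, requiring every isolate to exceed about 8 on plain Topas by the end.
4. Count an isolate against LepR1 only if disease on the Topas carrier approaches that on the parent.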